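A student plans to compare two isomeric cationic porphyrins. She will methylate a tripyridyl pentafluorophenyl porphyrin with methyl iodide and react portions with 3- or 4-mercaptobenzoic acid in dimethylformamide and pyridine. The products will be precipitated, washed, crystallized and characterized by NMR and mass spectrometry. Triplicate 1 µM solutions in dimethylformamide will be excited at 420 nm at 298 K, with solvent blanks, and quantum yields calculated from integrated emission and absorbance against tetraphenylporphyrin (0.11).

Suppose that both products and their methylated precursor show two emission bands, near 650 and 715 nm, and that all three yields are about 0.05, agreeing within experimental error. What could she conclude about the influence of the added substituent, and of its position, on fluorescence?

Matching results could arise if a shared impurity supplied the emission, but bands near 650 and 715 nm are characteristic of free-base porphyrins, and the reagents barely absorb at 420 nm. A porphyrin contaminant at 2%, even if twice as bright, would add only about 4% to the signal. Leftover precursor would have to be a substantial fraction to hide a real difference, and NMR would reveal that.

Iodide could quench all three, but roughly 3 µM iodide at a diffusion limit of 10¹⁰ M⁻¹ s⁻¹ gives 3 × 10⁴ s⁻¹, against excited-state decay near 10⁸ s⁻¹. That is negligible, and the salts should be largely dissociated in this solvent at this dilution.

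Soret absorbance will be roughly 0.1 to 0.3 in a 1 cm cell, and somewhat higher for the standard. Uncorrected attenuation could shift absolute yields by perhaps 10 to 30%, but should affect the three similar compounds alike.

She can conclude that neither adding the carboxyphenylthio group nor changing it from meta to para measurably alters the band positions or yield in dimethylformamide, with all three about half as efficient as tetraphenylporphyrin. That makes sense for a remote substituent on an aryl ring twisted out of the macrocycle's plane.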